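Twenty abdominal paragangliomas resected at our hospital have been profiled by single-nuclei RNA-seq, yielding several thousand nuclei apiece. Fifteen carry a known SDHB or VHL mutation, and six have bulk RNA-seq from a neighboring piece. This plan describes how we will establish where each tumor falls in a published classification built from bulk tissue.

Classification will rest on raw counts summed over each tumor's neoplastic nuclei, recognized by marker expression and inferred chromosomal gains and losses. Sustentacular, stromal, immune and other normal nuclei will be set aside. Although the reference includes such cells, a nuclear preparation can misrepresent their RNA contribution, making a tumor resemble an unrelated subtype with a similar admixture.

An all-nuclei version will run in parallel. Both will undergo quantile normalization to the logged reference. For each version and gene, the average gap between the fifteen genotyped tumors and their genotype-specific reference expectations will be subtracted from all twenty profiles. We will then apply the reference's variable genes, centering and fixed embedding, and assign subtypes from nearby labeled tumors.

The neoplastic result will take precedence in a conflict, and we will report the tumor fraction and leading normal cell types alongside it. Low-yield samples whose calls change on resampling will stay unclassified. Because this preference has not held in every laboratory, the analyst should verify it on the six paired specimens before releasing assignments.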